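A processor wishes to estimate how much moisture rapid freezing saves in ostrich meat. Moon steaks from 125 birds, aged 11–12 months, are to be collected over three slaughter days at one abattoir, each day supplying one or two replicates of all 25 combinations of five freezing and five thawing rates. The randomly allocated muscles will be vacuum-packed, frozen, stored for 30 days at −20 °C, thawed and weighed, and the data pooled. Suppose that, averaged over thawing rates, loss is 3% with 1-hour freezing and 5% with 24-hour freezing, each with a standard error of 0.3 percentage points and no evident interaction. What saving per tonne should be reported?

The difference is 2 percentage points of starting weight, or 50 kg lost per tonne against 30 kg. Treating the means as independent, its standard error is about 0.42 points, so the difference is nearly five times its uncertainty.

One thing that could distort it is variation between slaughter days, since pH, handling stress and chilling all affect water holding. A day might plausibly shift losses by a point or so, which is comparable to your effect. However, each day supplies complete sets of all 25 combinations, so both freezing rates contain the same proportion of meat from each day, and that shift cancels. With about 25 birds per freezing rate, random allocation handles individual differences. Pooling leaves day variation in the error term, so fitting day as a block may narrow the interval without moving the estimate.

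I would also set the hours of freezing against the 30 days of storage. Small ice crystals coarsen at −20 °C, which could erode the advantage of rapid freezing. Your weights are taken after that storage, though, so any erosion is already in the result. It would matter only when extrapolating to much longer or less stable storage. Nor is there a ceiling on drip here, since meat holds roughly 750 kg of water per tonne and you are losing only 30 to 50 kg.

Report a saving of about 20 kg of thaw loss per tonne of meat frozen, with a 95% confidence interval of roughly 12 to 28 kg, for 1-hour versus 24-hour freezing. That is a 40% reduction in loss, and with no evident interaction it is reasonable to quote one figure across the thawing rates tested. State that it applies to vacuum-packed moon steaks stored for 30 days at −20 °C, and that it represents retained weight, mostly water with some dissolved protein.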